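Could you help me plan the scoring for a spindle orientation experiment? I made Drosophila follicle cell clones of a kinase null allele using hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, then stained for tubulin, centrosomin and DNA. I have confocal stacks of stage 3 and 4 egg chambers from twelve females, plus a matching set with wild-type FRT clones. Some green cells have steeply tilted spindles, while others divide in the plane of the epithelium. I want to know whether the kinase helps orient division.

You can take the green cells as your mutant cells and make the usual comparison. With this driver, GFP becomes a doubtful guide to genotype from stage 6 onward, when it can appear in cells that still carry Gal80. Your chambers are at stages 3 and 4, so that concern does not apply.

1. Code the file names so that whoever measures the spindles cannot tell the mutant set from the control set.

2. Decide which divisions qualify before you look at angles. Use the same mitotic phase in both sets, because spindles can still rotate during metaphase. Require both poles to lie within the stack.

3. Find every qualifying green cell, whether its spindle looks tilted or flat. Record its female, chamber and position along the chamber.

4. Draw the spindle axis through the two centrosomin spots, and define the local epithelial plane from the neighbouring cells. Measure the angle between them in three dimensions, using the correct z spacing. A planar division is 0° and a perpendicular one is 90°.

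5. Measure green cells in the wild-type FRT clones in the same way. These are your main controls, since they share the heat shock and GFP expression.

6. Plot all the angles for each genotype. For the statistical comparison, use one summary value per female or a model that groups cells by female, since divisions from one animal are not independent. Report the difference with a confidence interval.

A shift towards steeper angles supports a role for the kinase, which you can confirm with a rescue construct or a second allele. Keep the planar mutant spindles in the result. Even a spindle that has lost all guidance will sometimes lie flat, and residual protein or a partial requirement are also reasonable explanations to explore.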